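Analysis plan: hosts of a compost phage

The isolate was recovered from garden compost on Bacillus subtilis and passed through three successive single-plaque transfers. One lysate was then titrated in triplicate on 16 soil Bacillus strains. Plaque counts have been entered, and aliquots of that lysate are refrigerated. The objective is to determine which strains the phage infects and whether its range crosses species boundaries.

Plaques arise whenever anything in a lysate replicates on a lawn. Because serial transfers can retain two unrelated phages, simply tallying positive strains could merge two host ranges.

We will therefore assemble reads from the assayed lysate de novo, examining all well-covered contigs and any mixed bases. We will also inspect electron micrographs for distinct capsid and tail size groups. Plaques from each positive strain will be identified by genome-specific PCR alongside uninfected lawn.

Only if all three checks indicate one phage will it receive the whole range. Otherwise, we will attempt separation, verify, and retest.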